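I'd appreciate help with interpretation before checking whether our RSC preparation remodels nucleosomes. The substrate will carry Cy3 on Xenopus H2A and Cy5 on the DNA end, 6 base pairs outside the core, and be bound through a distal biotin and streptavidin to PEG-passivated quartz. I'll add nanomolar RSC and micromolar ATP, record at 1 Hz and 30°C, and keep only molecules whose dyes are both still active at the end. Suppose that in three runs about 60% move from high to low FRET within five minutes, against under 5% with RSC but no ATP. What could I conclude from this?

My first question is whether FRET could fall without remodeling. Cy5 bleaching would mimic it, but requiring both dyes to survive removes that, provided Cy5 is checked by direct excitation. With two H2A copies, a doubly labelled nucleosome could also lose its nearer Cy3 and drop in FRET. However, that bleaching, like spontaneous unwrapping or RSC binding alone, should also occur without ATP. It would need to explain 60%, and the control puts it under 5%.

I also wonder whether the tether could hinder an enzyme as large as RSC. A distal attachment on PEG should leave the core accessible, and hindrance would slow or suppress the response, so it could not plausibly create this ATP dependence. It might affect the rate, but with most molecules responding, it is too small to obscure activity.

I would conclude that the preparation has ATP-dependent nucleosome remodeling activity, with about 60% of the retained molecules responding within five minutes. Sliding that moves the labelled DNA end away from H2A is the likeliest explanation, although this FRET drop alone does not distinguish it from ATP-driven unwrapping or other rearrangements. I would not read 60% as the fraction of active enzyme, and complete histone ejection would go uncounted because those molecules lose Cy3.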